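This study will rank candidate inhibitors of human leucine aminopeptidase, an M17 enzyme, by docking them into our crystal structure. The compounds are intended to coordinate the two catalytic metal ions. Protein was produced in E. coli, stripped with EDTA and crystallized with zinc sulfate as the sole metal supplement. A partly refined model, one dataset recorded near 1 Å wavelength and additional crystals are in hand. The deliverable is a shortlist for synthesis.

Docking scores depend on metal parameters, so each site's element will be established before final refinement. Host manganese can remain at both M17 sites despite EDTA and added zinc. Evidence for this is limited and gives no frequency, but our present model cannot exclude it. Manganese produces anomalous peaks near 1 Å, and zinc modelled in its place merely acquires a lower occupancy or higher B-factor.

1. We will back-soak a crystal to remove free zinc and record its X-ray fluorescence spectrum, inspecting 5.90 keV for manganese and 8.64 keV for zinc.

2. We will collect data from that crystal at 0.98 and 1.305 Å, bracketing the zinc edge at 1.283 Å and keeping Friedel mates separate. This pair has first claim on beam time because it tests the sites individually.

3. Both anomalous difference maps will use refined model phases and an identical resolution cutoff.

4. Each site's long-wavelength peak will be divided by its short-wavelength peak. Zinc predicts about 0.2 and manganese about 1.6. Visible sulfur peaks will calibrate differences in noise, and intermediate ratios will be flagged as possible mixtures.

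5. Because iron, cobalt, nickel and copper also give rising peaks, fluorescence will identify the element. If several candidates remain, we will bracket further edges, including manganese at 1.896 Å.

6. The supported metal will be refined with its own scattering factors and distances, about 2.15–2.2 Å for Mn–O or 2.0–2.1 Å for Zn–O. Occupancies will be refined separately where needed. Acceptance requires flat residual density and B-factors resembling those of the coordinating atoms.

Docking will then use parameters for that metal. If new data cannot be collected, we will compare existing metal and sulfur anomalous peaks, seek elemental analysis and label both the assignment and the shortlist provisional. Neither outcome will establish which cofactor the enzyme uses in human cells.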